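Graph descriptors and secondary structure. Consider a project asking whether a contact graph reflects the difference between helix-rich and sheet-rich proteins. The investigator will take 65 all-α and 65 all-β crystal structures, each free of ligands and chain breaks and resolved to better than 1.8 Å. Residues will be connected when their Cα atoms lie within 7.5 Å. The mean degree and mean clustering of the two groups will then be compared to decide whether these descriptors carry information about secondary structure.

A quick analysis would find overlapping groups and wrongly conclude that the descriptors are blind to helices and sheets. That overlap is produced by the cutoff. It occurs across the conventional 7.0–8.5 Å range, whereas near 5.5 Å the same descriptors assign roughly nine in ten such proteins correctly, or better. A fair test must therefore vary the graph.

First, construct each network at 5.0, 5.25, 5.5, 5.75, 6.0, 7.0 and 8.5 Å, retaining links along the chain. Fine spacing is essential, since separation emerges below about 6 Å and breaks down by 5.0 Å, where clustering approaches zero.

Second, obtain the mean degree, k = 2E/N, from the E links and N residues. A residue with d neighbours that share t links has clustering 2t/[d(d−1)], and the average over residues is C.

Third, fit a logistic regression on k and C at every cutoff, and measure accuracy on protein families excluded from the fit. Where accuracy remains high on either side of the best value, adopt that value and report the interval.

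Fourth, if the interval is too narrow, test a graph restricted to chemical interactions. With hydrogens omitted, connect consecutive residues, hydrogen-bond donors and acceptors within 3.8 Å, and disulfide sulfurs within 2.2 Å. Add side-chain carbon contacts within 5.0 Å among Ala, Val, Leu, Ile, Met, Phe, Trp, Pro and Tyr, and side-chain nitrogen–oxygen contacts within 6.0 Å among Arg, Lys, His, Asp and Glu. Adjust the hydrogen-bond limit first. The classes stay apart from 3.4 to 5.0 Å, though less sharply above 3.8 Å, and fail to separate at 3.2 Å. Indiscriminate heavy-atom contacts within 5.0 Å do not work.

If neither graph distinguishes the groups, examine the coordinates and class labels, and only then turn to other descriptors. Otherwise, conclude that degree and clustering do distinguish helical from sheet proteins, and name the graph for which this holds.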